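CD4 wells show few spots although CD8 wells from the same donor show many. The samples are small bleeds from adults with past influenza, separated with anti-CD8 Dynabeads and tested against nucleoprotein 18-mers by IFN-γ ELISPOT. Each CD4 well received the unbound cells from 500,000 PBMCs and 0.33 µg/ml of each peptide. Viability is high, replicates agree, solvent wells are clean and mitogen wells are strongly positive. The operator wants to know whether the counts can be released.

The CD4 wells contain the unbound fraction, so these T cells were never captured and still have monocytes and B cells around them. Low counts can be an artefact when CD4 cells are selected on beads and plated alone, possibly because they lack accessory cells. Counts can also drop when CD4 wells receive the roughly tenfold higher peptide concentration that suits CD8 cells. Neither happened on this plate, and the controls show that the cells are able to secrete IFN-γ.

Score the plate in the normal way.

1. Average the replicate wells for each pool.
2. Subtract the mean of the solvent wells from the same fraction.
3. Apply the laboratory's established positivity threshold.
4. Release the values as spots per 500,000 starting PBMCs, marking those below threshold as not detected.

The appropriate reading is that this donor has a small CD4 IFN-γ response to these peptides under the assay conditions. The two subsets need not respond equally, and the difference alone does not justify another bleed, added presenting cells or a correction factor.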